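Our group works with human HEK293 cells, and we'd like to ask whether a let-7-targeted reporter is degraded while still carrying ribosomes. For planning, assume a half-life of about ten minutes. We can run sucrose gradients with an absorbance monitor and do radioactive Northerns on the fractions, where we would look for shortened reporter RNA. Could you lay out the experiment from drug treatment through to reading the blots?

Plan on briefly shutting off transcription before you freeze the ribosomes. In Drosophila S2 cells, an unstable microRNA reporter's ribosome-bound fragments are faint with emetine alone and prominent when a shutoff precedes it. That enrichment isn't established in human cells, so build a check into your first run.

1. Confirm the half-life, since the initial shutoff should last about that long. Prepare a second reporter with mutated let-7 sites.

2. Compare polysome profiles from untreated cells and cells given 5 µg/mL actinomycin D for ten minutes. This treatment leaves the S2 profile unchanged, but you need to see that in yours.

3. For the main sample, give that actinomycin D treatment, then add emetine to 100 µg/mL for a further ten minutes.

4. Prepare three companion cultures. One gets vehicle for twenty minutes, with emetine for the last ten. The other two get twenty minutes of actinomycin D or vehicle and meet emetine only at lysis.

5. Lyse everything quickly in the cold, run the gradients and confirm that polysomes survived.

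6. Probe the 5′ and 3′ portions of the coding region separately. RNA that has lost its 5′ end appears only with the 3′ probe. Expect less full-length signal after shutoff, and look for far fewer fragments from the identically treated mutant.

7. Compare fragment-to-full-length ratios for all four treatments on a single blot.

How much signal develops during the emetine incubation is unresolved. If your fragments require it, describe them as emetine-dependent, because this comparison cannot distinguish the drug creating them from the drug protecting them.

If no treatment reveals fragments, try different intervals or a ligation assay. If they are already clear with vehicle, drop the actinomycin D. Otherwise, keep the shutoff for your main experiment provided it reproducibly raises the ratio.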